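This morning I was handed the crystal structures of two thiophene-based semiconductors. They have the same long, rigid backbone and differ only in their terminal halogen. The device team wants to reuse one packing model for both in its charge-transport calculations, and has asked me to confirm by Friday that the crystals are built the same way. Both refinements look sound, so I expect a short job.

A quick yes could hand the team a model that fits only part of the second crystal. XPac might announce 3-D similarity after pairing up just alternate molecules. Mercury, left at 15 molecules, might never look outside one double layer, so I would miss a change in stacking. Both fit scores could still be excellent, as they ignore whatever went unmatched.

What I need, then, is evidence of coverage. I will give XPac the backbone atoms at default tolerances and go through its shared construct looking for omitted molecules. Then I will set Mercury's packing comparison to accept different molecules, with 20% distance and 20° angle tolerances. Twenty molecules is my minimum, but these backbones justify 30. That number is only a rule of thumb, so I must actually see the cluster cross into the next double layer.

I will write "isostructural" only if the 3-D construct omits nothing and the whole cluster superimposes. Otherwise, I will tell the team which portion is shared and where the crystals diverge.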